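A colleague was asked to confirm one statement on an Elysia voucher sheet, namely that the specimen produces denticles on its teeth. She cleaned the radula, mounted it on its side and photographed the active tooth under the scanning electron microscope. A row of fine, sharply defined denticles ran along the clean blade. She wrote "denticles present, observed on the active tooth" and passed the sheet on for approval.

Review: The entry can be approved as written. Relying on one tooth causes trouble when a smooth edge is taken to represent the whole radula, because other teeth, even old descending ones, may carry denticles. A claim of absence or uniformity would therefore require a survey of both limbs. Here the photographed tooth is plainly denticulate, and the only question is whether this animal produces denticles. Nothing on the remaining teeth could reverse that answer. She has stated which tooth she saw, and no further microscope time is needed.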